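Sonication breaks bacteria open to give an extract that makes proteins in a tube. Too much energy leaves the extract less active, possibly by releasing interfering debris, although a warm incubation and another spin help restore it. The general point is that a process can be driven past its most productive level.

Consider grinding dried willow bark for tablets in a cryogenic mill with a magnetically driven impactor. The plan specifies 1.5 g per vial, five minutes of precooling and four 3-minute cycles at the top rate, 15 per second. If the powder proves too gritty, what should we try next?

The intensity has been set to its limit with nothing milder for comparison, so a poor product could mean excess as easily as shortfall. Rate here answers to sonication energy, and grit to lost activity. Assuming a shortfall could waste hours on additional cycles.

The match fails at the rescue, since further processing helps the extract, whereas further grinding does not rescue root milled too fast. Dried root can be twice as coarse at 15 per second as at 10. For bark this is only a suspicion, so mill fresh, equal loads at 8, 10, 12 and 15, holding time constant. Measure their sizes, take the rate giving the finest powder, and only then adjust duration.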